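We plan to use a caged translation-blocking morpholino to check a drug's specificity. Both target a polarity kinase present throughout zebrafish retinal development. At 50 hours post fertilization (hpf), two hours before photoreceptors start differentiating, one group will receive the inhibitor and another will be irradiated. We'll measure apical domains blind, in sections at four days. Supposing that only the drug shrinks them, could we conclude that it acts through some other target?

Your treatments start together, but one acts on a finished product and the other on its manufacture. Inhibition can take hold as soon as a compound reaches its target, whereas halting manufacture has little consequence until the existing molecules are gone. Matching the start times therefore doesn't match the times at which function is lost.

In your drug group, the kinase can be inhibited as differentiation begins. In the irradiated group, previously made kinase probably remains active through that period. A perfectly specific inhibitor would give exactly the disagreement you describe, so you couldn't infer another target. You might discard a good compound, and wrongly dismiss the kinase's late role as well.

For polarity proteins in these cells, uncaging has to precede differentiation by nearly a day. Light at 50 hpf, or even at 42 hpf, produces little or no phenotype, although the exact length of the delay is uncertain. Leave the drug at 50 hpf and move irradiation to about 30 hpf, with flanking groups at 24 and 36 hpf. Confirm that the retina is layered and that photoreceptors still differentiate. Stain for the kinase at 52 hpf, and count a normal morpholino result against the drug only if the protein is already depleted by then.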